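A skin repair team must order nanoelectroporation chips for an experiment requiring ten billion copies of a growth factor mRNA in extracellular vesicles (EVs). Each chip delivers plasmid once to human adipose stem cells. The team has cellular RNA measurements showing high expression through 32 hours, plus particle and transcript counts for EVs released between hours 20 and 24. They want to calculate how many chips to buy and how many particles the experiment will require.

The only EV sample comes from hours 20–24, probably well after loading peaked. Multiplying its copies by eight to cover 32 hours assumes constant export. Yet EV mRNA can crest with cellular mRNA near hour 8, precede the secretion maximum near hour 12, and fall sharply while expression persists. Extrapolation could badly overestimate the chips needed.

Let interval i yield Nᵢ purified particles and Mᵢ copies per chip. Both quantities add on pooling. For a requirement of D copies, it follows that:

Chips = D/ΣMᵢ, rounded up.

Particles required = D × ΣNᵢ/ΣMᵢ.

Both answers depend on the missing early terms. Obtain them by replacing the medium every 4 hours from poration to hour 32, including untreated and buffer-pulsed controls. Count small EVs after size exclusion, and assay DNase-treated RNA against synthetic transcript standards, with controls lacking reverse transcriptase.

Start the sums at zero and end them where further intervals barely reduce the chip count but raise the particle requirement. Hour 16 is a plausible cutoff, but support for it is narrow, so order from your own sums.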